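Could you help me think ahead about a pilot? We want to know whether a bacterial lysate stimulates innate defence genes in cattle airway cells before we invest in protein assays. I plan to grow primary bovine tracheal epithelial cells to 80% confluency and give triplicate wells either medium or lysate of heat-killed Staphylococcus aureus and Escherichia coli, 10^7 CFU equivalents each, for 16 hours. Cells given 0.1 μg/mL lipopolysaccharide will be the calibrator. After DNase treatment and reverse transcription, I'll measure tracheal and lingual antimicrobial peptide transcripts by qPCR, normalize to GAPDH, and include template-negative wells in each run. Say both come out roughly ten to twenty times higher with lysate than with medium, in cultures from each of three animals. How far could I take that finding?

The comparison that matters is lysate against medium within each animal, and you would have it three times independently. The lipopolysaccharide calibrator only sets the scale, so it cancels out of that ratio. GAPDH could shift a little with stimulation, but a ten- to twentyfold rise is roughly three to four cycles. For the reference gene to explain that, it would have to fall by 90% or more, which is implausible in healthy cultures and would be obvious in your raw Ct values. The result also makes biological sense, since both peptides are inducible beta-defensins and these cells recognise bacterial products through Toll-like receptors.

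When you report it, average the triplicate wells and show each animal's fold change, giving an n of three. You could conclude that this mixed lysate strongly raises tracheal and lingual antimicrobial peptide transcripts in cultured bovine tracheal epithelial cells at 16 hours. That is the evidence the pilot was meant to provide, and it justifies moving on to protein assays.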